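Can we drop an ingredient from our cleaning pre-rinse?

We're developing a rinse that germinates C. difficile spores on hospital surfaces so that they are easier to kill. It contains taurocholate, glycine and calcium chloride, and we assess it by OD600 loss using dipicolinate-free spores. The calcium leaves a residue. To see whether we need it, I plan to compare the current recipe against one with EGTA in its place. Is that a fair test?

No. Simply omit the calcium chloride and keep your ordinary water and reagents. Germination appears to require low-micromolar calcium, probably as a cofactor, far below co-germinant doses. EGTA removes that too, making an optional ingredient look indispensable.

Check depletion separately by titrating 0–50 µM EGTA, especially 2–10 µM. At the lowest largely blocking dose, compare no addition, EGTA, equimolar calcium, and both. Rescue, even partial, without stimulation by calcium alone supports a trace need. These doses come from one strain background and buffer, so verify them in your rinse.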